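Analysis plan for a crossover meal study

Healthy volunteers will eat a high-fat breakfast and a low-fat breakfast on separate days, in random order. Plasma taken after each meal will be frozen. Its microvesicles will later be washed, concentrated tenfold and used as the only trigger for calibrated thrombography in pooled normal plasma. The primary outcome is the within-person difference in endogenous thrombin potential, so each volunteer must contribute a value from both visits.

Tissue factor pathway inhibitor (TFPI) in pooled plasma damps healthy donors' vesicles, leaving most curves unfinished at 90 minutes even without corn trypsin inhibitor (CTI). One unfinished curve would cost a whole pair, and analysing only the surviving pairs would select for strong samples.

We will therefore block TFPI in a CTI-free pool, since neither measure suffices alone. No phospholipid will be added, because it could hide a meal effect.

The pool will be collected in Monovette 0.106 M citrate tubes and incubated for 15 minutes at 37°C with inhibitory antibody against the human TFPI C-terminus at 100 µg/mL. Wells will contain 70 µL treated plasma, 10 µL vesicles and 20 µL Tris-buffered saline with 0.5% albumin. Following 10 minutes at 37°C, calcium and fluorogenic substrate will start a 90-minute recording. Calibrators will use the treated pool.

Because performance in our pool is not established, we will first require a flat antibody-treated blank without vesicles and a finished curve from the weakest sample. All pairs will then enter the primary analysis.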